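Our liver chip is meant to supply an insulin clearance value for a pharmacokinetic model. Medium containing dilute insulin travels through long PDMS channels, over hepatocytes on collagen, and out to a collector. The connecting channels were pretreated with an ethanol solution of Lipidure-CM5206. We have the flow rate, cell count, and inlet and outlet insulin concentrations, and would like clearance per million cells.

Begin with the mass balance at flow Q: Q × (Cin − Cout) = cellular removal + surface loss. Crediting the whole drop to hepatocytes requires negligible surface loss. Yet ethanol-applied Lipidure can leave PDMS essentially unprotected, so your present readings may inflate clearance.

Shrinking that term requires firmly held polymer. Swelling the PDMS with chloroform probably provides this by entangling the chains in the surface.

Prepare new bonded chips using 0.5 wt% Lipidure in 1:9 ethanol/chloroform, or about 36 mg in 0.5 mL plus 4.5 mL. Handle it in a fume hood with glass and PTFE. Establish a short, safe exposure on a spare, then fill and empty only the connecting channels. Let the chips regain their dimensions and stop losing mass before sterilising, rinsing and adding collagen and cells.

Protection is established only for albumin, and collagen may bind insulin too, so run matching cell-free chips. If their loss is small and readings are steady, cellular removal ≈ Q × (cell-free Cout − seeded Cout). Divide by the mean chamber concentration and the cell count in millions to obtain clearance.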